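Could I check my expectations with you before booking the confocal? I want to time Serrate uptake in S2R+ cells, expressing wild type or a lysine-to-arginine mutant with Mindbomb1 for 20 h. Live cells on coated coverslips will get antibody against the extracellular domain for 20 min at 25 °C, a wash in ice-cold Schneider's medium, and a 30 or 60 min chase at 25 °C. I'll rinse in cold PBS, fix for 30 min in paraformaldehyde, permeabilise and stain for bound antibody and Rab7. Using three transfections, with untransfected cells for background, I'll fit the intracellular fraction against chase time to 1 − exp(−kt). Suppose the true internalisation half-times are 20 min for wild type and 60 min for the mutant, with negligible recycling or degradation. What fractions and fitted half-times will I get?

I'll follow a Serrate molecule from the moment antibody binds it. It sits in a fly cell at 25 °C, its normal growth temperature, with Mindbomb1 available, so nothing makes it wait for the chase. The 20 minutes of labelling are a whole wild-type half-time. The cold wash pauses uptake but leaves internalised antibody in place, and staining after permeabilisation counts it. Untransfected cells cannot reveal this head start.

How big is it? If antibody binds quickly, up to 50% of labelled wild type and 21% of the mutant are already inside at nominal time zero. The two chases then represent 50 and 80 minutes of uptake. Gradual binding and newly arriving Serrate would shorten the average head start, perhaps to 10 minutes, but it would still matter because the fitted curve is forced through zero.

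I also wonder about slow rewarming after the cold wash. With medium already at 25 °C, a coverslip should recover within a few minutes, too little to cancel the head start.

So instead of the ideal 30 and 60 minute fractions of 0.65 and 0.88 for wild type and 0.29 and 0.50 for the mutant, I expect about 0.82 and 0.94, and 0.44 and 0.60, with rapid binding. The fitted half-times would be roughly 12 and 41 minutes, or about 15 and 49 with gradual labelling. The mutant will still look slower, but both will look too fast, and wild type will be near its plateau at both times. Before booking, I'd move labelling onto ice, start the chase with 25 °C medium, and add 0, 10 and 20 minute samples. If labelling must stay warm, I'd measure the starting fraction f0 and fit 1 − (1 − f0)exp(−kt).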